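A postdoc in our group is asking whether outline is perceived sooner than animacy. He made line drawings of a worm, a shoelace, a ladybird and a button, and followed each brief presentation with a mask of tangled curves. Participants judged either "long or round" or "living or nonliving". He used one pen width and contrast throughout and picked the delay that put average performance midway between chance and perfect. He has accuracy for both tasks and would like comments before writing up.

The worm and the shoelace both resemble strands of the mask, and both take the answer "long". If they vanish into the tangle more often than the round objects do, participants can score well by saying "long" whenever they find no object. That tactic is useless for animacy, since one of the pair is alive and one is not. Centring average performance cannot reveal or remove this advantage.

Before writing, he should have participants report only whether a drawing was there. Half the trials should be empty, with the mask shifted randomly and all drawings mixed across delays from undetectable to obvious. Each person's sensitivity to each drawing at each delay is d′ = z(hit rate) − z(false-alarm rate), with uncertainty estimated by bootstrapping.

If the long objects lag at middling delays, he should strengthen their lines or choose a less stringy mask, and repeat the test until all four are similarly detectable. He can then rerun both tasks with those same drawings. Support for this correction is still limited, so the rerun should include detection trials and a breakdown of errors by drawing.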